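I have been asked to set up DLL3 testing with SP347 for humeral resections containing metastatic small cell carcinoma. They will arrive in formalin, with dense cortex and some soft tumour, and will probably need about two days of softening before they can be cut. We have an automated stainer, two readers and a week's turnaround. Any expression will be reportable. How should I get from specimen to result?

The open choice is a lengthy chemical treatment upstream of the measurement. It would be easy to judge candidates only by how much signal survives. Yet a preparation can also make blank material look positive, and testing it solely on positive material would hide that.

For me this step is decalcification, and a poor choice could lose low expressers while reporting negative tumours as positive. Specifically, 24–48 hours in formic/hydrochloric acid weakens true granular cytoplasmic SP347 staining and can create membranous staining in negative cells. The mechanism is unknown, so I can't assume another solution is safe.

I'll embed some soft tumour undecalcified first. For the bone, I'll try formic acid/sodium formate at pH 2.2, which preserves staining over that period on limited cell-line evidence. I'll put replicate negative, low and higher expressers through our actual schedule, against matched material given only 24 hours in formalin. Negatives must stay negative, low expressers detectable, the pattern intact, and score shifts within replicate and reader variation. Any membranous-only block that has had prolonged strong acid will be reported as indeterminate.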